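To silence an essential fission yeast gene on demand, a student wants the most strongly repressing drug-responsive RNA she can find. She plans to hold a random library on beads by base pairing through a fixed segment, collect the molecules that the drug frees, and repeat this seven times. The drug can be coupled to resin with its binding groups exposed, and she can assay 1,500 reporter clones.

Question 1: What could her plan miss?

Capture-SELEX discards RNAs that fold the fixed segment internally, possibly including the best repressor.

Question 2: What should she add?

She should separately select half the library on drug-coupled resin for about ten rounds, which requires no docking. Evidence that this wins is limited, so she should compare both arms' best clones.

Question 3: What if the late resin pools look inactive?

She should still screen them clone by clone, because medians hide rare switches. Finding one at frequency f with 95% probability takes about 3/f clones.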